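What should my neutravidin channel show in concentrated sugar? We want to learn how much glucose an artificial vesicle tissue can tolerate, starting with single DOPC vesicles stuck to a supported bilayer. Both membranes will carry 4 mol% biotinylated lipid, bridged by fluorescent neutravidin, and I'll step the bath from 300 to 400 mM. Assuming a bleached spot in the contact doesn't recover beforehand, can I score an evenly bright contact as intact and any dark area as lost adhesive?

No, that would count linkers that have merely moved as lost. The shock opens blisters that push neutravidin sideways into the surviving contact, even when bleached spots never refill. At 4 mol%, expect small, closely spaced dark holes toward the rim.

Film lipid and neutravidin together as the blisters first open. Subtract background, sum the neutravidin intensity over the adhered area, and correct for bleaching with an unshocked sample. A falling total, or blisters that keep their signal, calls for investigating bond breakage or anchor pull-out. If the blisters are dark and the total holds, score the adhesive as displaced.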